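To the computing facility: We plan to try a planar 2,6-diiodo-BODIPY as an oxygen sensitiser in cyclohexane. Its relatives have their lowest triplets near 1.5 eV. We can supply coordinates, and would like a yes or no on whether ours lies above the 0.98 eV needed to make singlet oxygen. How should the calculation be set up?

Solvent shifts are the customary concern, but in cyclohexane they will be small.

We did pause over choosing a method by its low states, since these can mix with higher ones that it describes badly. In dyes like yours, B3LYP puts the iodine lone-pair states over 1 eV too low, exaggerating their spin–orbit mixing with the ππ* states. That matters when the answer depends on the amount of mixing, as a crossing rate does.

You are asking only for an energy, however. Even a coupling of 1,000 cm⁻¹, or 0.12 eV, across a gap as small as 1.5 eV shifts a level by about 0.01 eV. You expect a margin some fifty times larger, so the misplaced states cannot change the verdict.

Send the coordinates and we will run our routine job: optimise the ground state and lowest triplet with B3LYP, using a triple-zeta basis and an iodine pseudopotential, and compare their energy difference with 0.98 eV.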